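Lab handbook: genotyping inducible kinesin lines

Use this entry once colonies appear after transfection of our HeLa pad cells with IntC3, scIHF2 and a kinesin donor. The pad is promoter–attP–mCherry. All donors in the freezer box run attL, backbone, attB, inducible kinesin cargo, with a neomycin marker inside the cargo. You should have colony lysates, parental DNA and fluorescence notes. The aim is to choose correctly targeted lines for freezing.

1. Open the donor map at attL and write promoter–attP–backbone–attB–cargo–attL–mCherry. IntC3 usually picks attL over attB and keeps the whole plasmid, so the familiar attP × attB map leads to the wrong primers.

2. Check that the neomycin marker has its own promoter, because the backbone will stand between it and the pad promoter.

3. Run promoter-to-backbone and cargo-end-to-mCherry PCRs, with parental DNA as a control. These detect the likeliest product. Test plenty of colonies, since most resistant, nonfluorescent ones may fail confirmation.

4. Sketch attB entry and backbone-free insertion, and add promoter-to-cargo-start and backbone-to-mCherry reactions to the same plate. The attL preference has not been widely tested, and these reactions check it in our cells.

5. Subclone positives and sequence both junctions, because colonies can be mixed and bands can mislead.

6. Run internal PCRs and a Southern blot with a fragment entering the genomic flank. Junctions alone establish neither internal order nor copy number.

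7. Record any retained backbone, because anyone needing it gone must arrange a separate excision.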